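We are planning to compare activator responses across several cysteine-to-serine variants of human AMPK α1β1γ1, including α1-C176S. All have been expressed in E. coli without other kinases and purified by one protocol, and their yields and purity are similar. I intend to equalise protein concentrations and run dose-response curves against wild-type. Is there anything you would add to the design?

Equalise phosphorylation too. Wild-type typically leaves bacteria with about half or more of its β1-Ser108 autophosphorylated, while C176S has essentially none. That phosphate supports the drug pocket, so a functional mutant can appear unresponsive to A-769662 or salicylate.

Blot every variant for pSer108, pThr172 and total subunits, because evidence for C176S is sparse and may not carry over to other cysteines. Then give all of them CaMKK2 and MgATP, follow both sites to a plateau, and confirm similar occupancy before running your curves. Expect treated C176S to respond to both AMP and A-769662.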